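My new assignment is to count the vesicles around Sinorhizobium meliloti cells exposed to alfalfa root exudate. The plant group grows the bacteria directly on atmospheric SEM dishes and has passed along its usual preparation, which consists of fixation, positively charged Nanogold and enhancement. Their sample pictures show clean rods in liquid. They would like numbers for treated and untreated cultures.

I should follow their gold with a modified NCMIR membrane stain. Clean rods don't guarantee visible vesicles, which probably pick up too little surface label.

In the hood, I'll apply osmium with ferricyanide for 20 minutes, thiocarbohydrazide for 20, osmium for 30, cold uranyl acetate overnight and lead citrate for two minutes, washing after each. That puts metal into the lipid itself.

The evidence comes from a different bacterium, so I'll first image purified vesicles with and without these steps, alongside stained medium to identify precipitates. Then I'll count both conditions.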